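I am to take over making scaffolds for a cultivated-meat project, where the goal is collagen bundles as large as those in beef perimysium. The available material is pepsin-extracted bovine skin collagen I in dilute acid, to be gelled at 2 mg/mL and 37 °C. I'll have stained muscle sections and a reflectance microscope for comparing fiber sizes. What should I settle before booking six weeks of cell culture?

This is pepsin-extracted bovine collagen at 2 mg/mL, and the bundle recipe I know applies to acid-dissolved rat-tail collagen near 1.1 mg/mL. There, plain gels form a fine mesh, crowding with 8 kDa polyethylene glycol (PEG) can give perimysium-sized bundles, and larger PEG gives smaller fibers. My plain gels risk being too fine as well. Concentrated PEG generally promotes bundling, so I expect some change, but the sizes and ranking may shift.

That calls for a one-day pilot with 8 kDa PEG. I'll mix neutralized, double-strength collagen 1:1 with PBS containing 0, 200 or 400 mg/mL PEG, for an estimated 0%, 50% and 100% fractional volume occupancy. Cell-free triplicates will set for an hour at 37 °C beside our current recipe, then all get two PBS washes and identical imaging.

Clumps or a finer mesh would send me to another concentration or method. If I see evenly distributed bundles closer to the beef sections, I'll check stiffness and viability and adopt PEG if both are acceptable.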